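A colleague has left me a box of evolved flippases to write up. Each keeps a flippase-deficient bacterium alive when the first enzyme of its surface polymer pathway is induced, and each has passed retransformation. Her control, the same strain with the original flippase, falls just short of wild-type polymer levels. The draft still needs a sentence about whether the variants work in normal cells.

Writing "nearly all should work" would mistake her control's small shortfall for the added strain on a weak variant. That control had a good flippase, so it cannot reveal the survival threshold. More than half might fail, though only testing will tell.

I will put every variant at the flippase locus in cells with native pathway initiation, protected by an induced native copy. Then I will plate dilutions with and without inducer, delete that copy from those that grow, and verify polymer. For now, my sentence claims rescue under selection conditions only.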